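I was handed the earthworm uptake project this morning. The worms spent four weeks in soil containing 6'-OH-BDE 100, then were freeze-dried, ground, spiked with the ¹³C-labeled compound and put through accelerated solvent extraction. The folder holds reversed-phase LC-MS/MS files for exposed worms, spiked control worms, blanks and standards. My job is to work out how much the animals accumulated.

This compound and its label both partly change into an unidentified, slightly earlier-eluting OH-pentaBDE, more so after this extraction. If I count only the parent, I could miss low uptake. I don't know how much converts in worm extracts, so I'll check the spiked controls against standards. Provided both channels show the product, I'll pick out the two labeled peaks in every file and confirm their native partners. Then I'll total parent and product per channel and divide native by labeled, doing the same for standards and blanks.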